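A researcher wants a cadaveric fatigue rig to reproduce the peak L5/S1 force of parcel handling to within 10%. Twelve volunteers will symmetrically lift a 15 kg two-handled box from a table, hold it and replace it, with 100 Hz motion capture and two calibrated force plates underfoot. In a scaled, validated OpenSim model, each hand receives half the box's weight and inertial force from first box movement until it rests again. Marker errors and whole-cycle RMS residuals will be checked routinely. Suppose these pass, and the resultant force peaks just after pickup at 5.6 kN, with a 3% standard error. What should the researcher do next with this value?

The rig's tolerance is 10% of 5.6 kN, or 560 N. The 3% standard error gives a 95% interval of roughly ±370 N for twelve volunteers, so sampling precision is adequate, although it says nothing about an error shared by every trial. Dividing the load equally between the hands is reasonable for a symmetric lift, and 100 Hz is fast enough to follow the movement of the trunk and box.

The timing of the peak needs more thought. The model transfers the entire load at first box movement, whereas a real lifter takes it from the table progressively. A box can tilt or slide while the table still supports much of it. During that interval the model would put too much force on the hands, just when the trunk is bent and the reach is longest. If the box is already clear at the peak, the assigned load is sound, but “just after pickup” does not establish that.

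This could exceed the tolerance. The box weighs 147 N, and at an assumed reach of 0.5 m it produces about 74 N·m at L5/S1. With an extensor lever arm near 5 cm, that requires about 1.5 kN of muscle force. Misassigning around 55 N, a little over a third of the weight, would therefore use the whole allowance. Marker checks cannot detect this, and a mismatch lasting a tenth of a second would be diluted in whole-cycle RMS residuals.

The researcher should hold 5.6 kN as provisional and examine the existing force-plate data frame by frame around pickup. Vertical ground reaction, less the body's weight and inertial force, gives the load actually carried. If that agrees with the assigned load at the peak, the value can go to the rig. Otherwise, the peak should be recomputed using the measured transfer. Overestimation is a credible risk rather than an established fault, but fatigue life is too sensitive to load to leave it unresolved.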